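A malaria geneticist might naturally assume that a gene which resists disruption three times is essential. But a faulty construct fails on every attempt. In families where few genes are truly needed, such technical failures can account for most of the apparently essential ones.

A microscopist might likewise assume that a fluorescent presynaptic spot missing from yesterday's position has been eliminated. In developing cortex these spots travel, so one survivor can be recorded as a disappearance and a birth. Both researchers credit every exception to the event they seek, without asking how often ordinary cases mimic it.

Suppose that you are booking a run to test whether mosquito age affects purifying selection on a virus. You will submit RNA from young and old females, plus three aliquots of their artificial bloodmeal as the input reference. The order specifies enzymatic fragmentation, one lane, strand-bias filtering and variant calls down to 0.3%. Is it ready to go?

This order also treats each rare discrepancy as real, although a slight error rate across so many bases can rival the true signal. A damaged base would pass for a mutation, as a wandering spot passes for a new one. Your aliquots resemble repeated attempts with one construct, since all can share a fault. With a padded input, both age groups would seem to purge more variation than they do.

We would add one analysis. Viral RNA from a bloodmeal can show a batch-wide excess of low-frequency G>U, probably through oxidation in blood, although the evidence is limited. It needs no acoustic shearing and can pass strand-bias filters.

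Before accepting the reference, ask us for all twelve substitution rates in genome orientation, at matched depth, for the meal and the co-sequenced mosquitoes. Send blood-free stock RNA too, if available. If only the meal has excess G>U, use the stock as your baseline. Failing that, exclude G>U in the affected frequency range from meals and bodies alike, and report diversity both ways.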